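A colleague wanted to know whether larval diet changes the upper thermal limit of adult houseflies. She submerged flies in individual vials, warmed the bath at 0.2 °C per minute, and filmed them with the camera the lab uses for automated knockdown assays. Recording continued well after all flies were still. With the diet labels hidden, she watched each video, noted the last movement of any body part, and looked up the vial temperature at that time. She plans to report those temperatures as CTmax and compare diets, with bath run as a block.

Her analysis can go ahead. Filmed water-bath ramps risk inflated CTmax values when software chooses the last signal above a noise threshold, especially a threshold carried over from constant-temperature work. A bubble or flicker after coma can then count as movement and push the endpoint to a warmer temperature.

Here, however, every endpoint came from a person watching the fly move. The camera is shared with the automated assays, but their threshold played no part in her numbers. A bubble drifting past a motionless fly would not have been entered as a leg twitch. She therefore has no need for a noise calibration, a downward adjustment or a warning about automated overestimation.

She should take each fly's CTmax as the measured temperature at its last observed movement and fit her planned model with diet and bath run. The report should give the diet means, their difference and its confidence interval. It should also state the starting temperature, ramp rate and definition of movement so that others can repeat the assay.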